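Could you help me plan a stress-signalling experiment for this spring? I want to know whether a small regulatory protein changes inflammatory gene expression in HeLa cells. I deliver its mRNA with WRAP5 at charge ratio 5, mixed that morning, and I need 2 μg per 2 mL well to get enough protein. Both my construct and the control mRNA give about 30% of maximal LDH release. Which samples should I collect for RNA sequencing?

Reduce that leakage before collecting anything, because membrane injury could mask your protein's effect. Freshly mixed WRAP5 particles can be much harsher than stored ones, so assemble both formulations now and keep them at 4 °C for 30–90 days. They should still express well. Evidence for this is limited, so compare them with fresh particles on one plate and one blot. If LDH release falls well below 20% and protein remains adequate, sequence untreated cells alongside cells given each stored formulation. Match construct and control for storage time, or differences in injury could resemble gene regulation.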